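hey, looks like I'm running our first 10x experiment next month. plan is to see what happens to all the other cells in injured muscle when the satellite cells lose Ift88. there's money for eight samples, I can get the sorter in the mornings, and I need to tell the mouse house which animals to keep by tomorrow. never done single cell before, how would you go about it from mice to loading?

I'd run four knockouts and four controls at one timepoint, one mouse per sample.

1. Keep six per genotype, including spares, matched for age and sex. Use Cre-positive, Ift88 +/+ controls, plus two practice mice. Don't make up control numbers with Cre-positive flox/+ mice, since losing one copy can reduce ciliation and regeneration, shrinking the difference you're looking for.
2. Give everyone five days of tamoxifen, starting soon enough for a two-week washout.
3. Injure the TAs and harvest on day 5, or day 3 for early inflammation. Process two per genotype each morning.
4. Digest in collagenase/dispase for about an hour at 37 °C, then filter at 40 µm.
5. Sort all live singlets, excluding red cells, through a 100 µm nozzle.
6. Wash into PBS with 0.04% BSA, recount, and load promptly at around 1,000 cells/µl and over 85% viability, targeting 10,000 cells.

Rehearse through counting, and confirm deletion in sorted satellite cells, since 10x detects Ift88 poorly.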